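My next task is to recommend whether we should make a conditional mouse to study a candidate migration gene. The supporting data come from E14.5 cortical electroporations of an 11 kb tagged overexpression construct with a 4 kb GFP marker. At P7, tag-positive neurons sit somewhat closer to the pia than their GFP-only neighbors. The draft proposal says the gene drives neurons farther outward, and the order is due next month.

I can't recommend the mouse yet, because delivery alone could produce this pattern. Large plasmids favor later-born, superficial neurons, although dilution would predict deep ones. Small plasmids apparently penetrate farther from the ventricle and also label older neurons that settle lower. Our GFP-only neighbors are therefore probably a different cohort. That mechanism is inferred, so I'll test our pair by repeating the experiment with an inert, tagged 11 kb construct of similar supercoiling. I'll support the order only if the gene's within-brain depth offset exceeds that control's across animals.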